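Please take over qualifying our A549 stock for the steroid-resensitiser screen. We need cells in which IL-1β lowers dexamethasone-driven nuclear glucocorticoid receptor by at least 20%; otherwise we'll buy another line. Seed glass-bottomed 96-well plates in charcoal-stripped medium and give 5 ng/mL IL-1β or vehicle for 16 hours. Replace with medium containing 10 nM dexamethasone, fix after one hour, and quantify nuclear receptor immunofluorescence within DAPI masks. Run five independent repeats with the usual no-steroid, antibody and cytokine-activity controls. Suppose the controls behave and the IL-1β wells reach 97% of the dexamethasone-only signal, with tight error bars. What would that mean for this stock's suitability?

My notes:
A tight 97% across five repeats would exclude a 20% reduction under this protocol. Since a failure means buying another line, I need to know whether it would belong to the cells or to the way I treated them.

Could the steroid be overwhelming the effect? At 10 nM, dexamethasone is near enough to the receptor's binding range that impaired responsiveness should show, and an hour allows substantial import. Stripped medium keeps competing steroids low. Could basal nuclear staining be diluting a real difference? The no-steroid wells let me calculate the induced component, and a 3% loss overall would only become 20% if induction supplied about a seventh of the signal. A convincing steroid response rules that out. Dead cytokine or unresponsive IL-1 receptors would be exposed by the activity control.

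The medium change is harder to dismiss. As written, the replacement contains dexamethasone alone, so IL-1β is absent for the entire hour in which I measure receptor movement. If sixteen hours of exposure has lowered receptor abundance or induced a stable inhibitor, the defect should survive. But IL-1β can also restrain the receptor through p38 and JNK signalling, and those phosphorylations can turn over within minutes once stimulation stops. Dexamethasone itself induces the phosphatase MKP-1, which would hasten recovery. A perfectly suitable stock might therefore regain normal import before fixation. The activity control would still pass, because it shows that the cells responded without showing that the inhibition lasted. Our requirement says nothing about resistance having to outlive the cytokine.

I would read 97% as no resistance after washout, with the stock's suitability still open. Recovery is a credible risk, though I wouldn't call it more likely than a true negative. I'll add wells to the same plates in which 5 ng/mL IL-1β stays present through the dexamethasone hour. If those drop by at least 20%, we keep the stock and screen that way; otherwise, we buy.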